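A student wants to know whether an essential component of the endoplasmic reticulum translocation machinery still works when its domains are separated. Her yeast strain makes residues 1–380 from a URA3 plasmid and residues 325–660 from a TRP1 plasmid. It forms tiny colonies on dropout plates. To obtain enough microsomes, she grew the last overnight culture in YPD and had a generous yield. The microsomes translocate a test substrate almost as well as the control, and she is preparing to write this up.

Concluding that the separated domains work almost normally could credit them with the activity of intact protein. The plasmids share the code for residues 325–380, and recombination there can rebuild the gene. Survival does not prevent this, because a cell with the whole gene no longer needs both plasmids.

One night can be enough. Over time t, the ratio of revertants to split cells rises by 2^[t(1/Tr − 1/Ts)], where Tr and Ts are their respective doubling times. Assuming two and five hours, that is about 150-fold per day.

The student should restart from a verified stock and omit both uracil and tryptophan from every plate and culture, especially the final expansion. She should grow a full-length control carrying both markers in the same medium, harvest in logarithmic phase, and increase the volume if yield is low.

She should then immunoblot each preparation with antibodies recognising both fragments and discard any containing full-length protein, since selection may spare recombinants that retain both markers. How often reversion occurs is poorly known, so blotting her original microsomes is also worthwhile.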